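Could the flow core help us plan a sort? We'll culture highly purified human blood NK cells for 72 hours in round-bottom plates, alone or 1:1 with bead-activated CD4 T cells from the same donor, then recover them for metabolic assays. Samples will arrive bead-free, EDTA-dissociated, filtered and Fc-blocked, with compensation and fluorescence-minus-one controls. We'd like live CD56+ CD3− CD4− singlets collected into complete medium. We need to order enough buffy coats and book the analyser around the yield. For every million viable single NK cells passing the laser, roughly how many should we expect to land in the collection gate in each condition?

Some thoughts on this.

Since you are counting viable single NK cells at the laser, death during culture and losses in the filter are already outside the calculation. EDTA and singlet gating should deal with most conjugates, while Fc blocking and your controls cover nonspecific staining and spillover. For NK cells cultured alone, I'd expect roughly 900,000 or more per million in the gate, with the shortfall mostly cells low in CD56.

For the coculture, I have to ask whether a real NK cell still looks CD56+ CD3− CD4−. CD56 should hold up or rise with IL-2 from the T cells, and NK cells don't make a surface CD3 complex. CD4 is less safe. Human NK cells can express it after activation, and they can also acquire membrane proteins from cells they contact. Three days pelleted against activated CD4 T cells favours both routes. Such cells would be true singlets carrying real CD4, so neither EDTA nor fluorescence-minus-one controls would rescue them. CD3 might transfer too, though I'd expect it to remain much dimmer than on T cells.

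Your gate could therefore reject a substantial share of the cocultured NK cells, preferentially those most activated or most engaged with T cells, which would bias the metabolic comparison as well. I think some loss is likely, but its size is uncertain. With the gate as written, I'd budget on about 500,000 per million, as a cautious planning figure only.

My recommendation is to sort live CD56+ singlets, excluding CD3-bright cells and recording CD4 without gating on it. That should bring both conditions to around 900,000 per million, before sorter aborts and recovery losses. Stain one small 72-hour coculture to confirm that figure before ordering the buffy coats.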